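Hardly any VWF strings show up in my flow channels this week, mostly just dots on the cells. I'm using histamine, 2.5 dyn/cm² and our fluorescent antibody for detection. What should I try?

Dots suggest that the cells are secreting but the VWF is either not unfurling or being lost. I would first check the flow, since 2.5 dyn/cm² normally suffices. Collect the outflow for a minute, look for leaks and bubbles, and confirm the syringe and channel settings. Start flow before adding histamine, and try 5 to 10 dyn/cm² in one channel.

Next, consider cleavage. Any serum or plasma in the perfusate can supply ADAMTS13, so rinse and run in warm, serum-free medium or HBSS with calcium and magnesium. Watch live over the first 2 to 10 minutes. Strings that appear and then vanish point to cleavage or detachment.

If only a few dots appear, suspect weak secretion. Use fresh 100 µM histamine on early-passage cells that have been confluent for two or three days, with 100 nM PMA for 15 to 20 minutes as a positive control. If only PMA works, the histamine or the cells' response is at fault. If neither does, stain for rod-shaped Weibel-Palade bodies and thaw a new vial if they are short or scarce.

Finally, strings are much fainter than dots, so increase the exposure and try a fresh, spun antibody aliquot. Antibody present during release can also crosslink VWF into dots, so in one channel add it five minutes after histamine, keeping the flow running.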